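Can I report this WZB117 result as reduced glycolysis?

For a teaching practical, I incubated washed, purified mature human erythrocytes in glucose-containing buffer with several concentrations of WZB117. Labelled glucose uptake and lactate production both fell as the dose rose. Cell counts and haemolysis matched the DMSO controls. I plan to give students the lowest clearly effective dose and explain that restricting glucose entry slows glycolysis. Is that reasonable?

Rejecting this result because WZB117 can affect respiration would be a mistake. That concern applies to respiring cells. In activated human CD4+ T cells, oxygen use can drop from 1 µM, while full glycolytic block needs around 100 µM. Reports are mixed, so anyone using such cells should titrate against both rates, knowing that no dose may be selective. Mature erythrocytes, however, have no mitochondria and make their ATP by glycolysis. Your uptake, lactate and haemolysis readings support the usual interpretation, so go ahead with your chosen dose.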